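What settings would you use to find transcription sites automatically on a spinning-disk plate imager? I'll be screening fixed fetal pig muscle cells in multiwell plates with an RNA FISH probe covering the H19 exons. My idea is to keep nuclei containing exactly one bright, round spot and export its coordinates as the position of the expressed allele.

**Best answer:** That export would give you mostly wrong gene coordinates. In these cells, about three in four single H19 spots sit away from both loci, sometimes by more than 2 µm, so detecting them perfectly won't help. Try an intron-only probe, and check it by sequential RNA–DNA FISH in 50–100 nuclei before screening. Its spots must be RNase-sensitive and adjoin an allele about as often as a locus-bound reference such as IGF2. With a passing probe, export the tagged allele's DNA coordinates. For now, name your output "H19 RNA position".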